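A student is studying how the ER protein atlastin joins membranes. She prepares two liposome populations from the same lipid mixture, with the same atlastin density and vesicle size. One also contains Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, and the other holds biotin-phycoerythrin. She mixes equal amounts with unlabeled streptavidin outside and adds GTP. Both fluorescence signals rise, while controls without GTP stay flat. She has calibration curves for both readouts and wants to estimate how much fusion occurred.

**1. Both populations have identical protein and lipids. Why does that matter?**

Signals can depend on which partner carries which probes when the partners differ, as synaptobrevin and syntaxin-1–SNAP-25 liposomes do, especially with synaptotagmin-1 C2AB. Such reactions need testing in both labeling orientations.

**2. Should she exchange her probes?**

No. Her partners differ only in their probes, so exchanging them would recreate the same experiment.

**3. How should she proceed?**

She should subtract the controls, normalize to detergent readings and apply her calibration curves as usual, reporting variation across independent preparations.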